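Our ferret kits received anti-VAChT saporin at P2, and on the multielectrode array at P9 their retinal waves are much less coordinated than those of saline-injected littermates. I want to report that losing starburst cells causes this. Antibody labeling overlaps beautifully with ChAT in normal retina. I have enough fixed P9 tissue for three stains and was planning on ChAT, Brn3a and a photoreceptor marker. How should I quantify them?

Replace the photoreceptor marker with calretinin so that you can count horizontal cells. They can be hit as hard as starburst cells while photoreceptors look healthy and most ganglion cells survive. Your overlap with ChAT establishes where the antibody binds after fixation, which cannot tell you what dies in a growing eye.

Use vertical sections from equivalent eccentricities, adding DAPI for retinal thickness. Score calretinin-positive cells along the outer border of the inner nuclear layer on their own, since pooling them with other labeled cells would dilute a loss. Score starburst and ganglion cells too. Obtain cells per millimeter for each kit, then compute 1 − (treated density / control density) for every class. Judge the size of each loss against the starburst loss, because a nonsignificant difference in a few kits does not establish sparing.

This problem is not known to occur with every regimen. If you see it, confirm it with calbindin, even if that takes more tissue. Then report that the treatment disrupts waves and that the starburst contribution remains unresolved.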